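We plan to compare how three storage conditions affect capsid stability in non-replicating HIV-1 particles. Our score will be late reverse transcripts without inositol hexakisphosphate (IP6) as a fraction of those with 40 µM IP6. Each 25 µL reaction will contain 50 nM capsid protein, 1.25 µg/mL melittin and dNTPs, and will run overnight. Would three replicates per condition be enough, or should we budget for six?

Before counting replicates, notice that your score assumes that only the thing being tested can keep the output going. Where a bypass exists, damaged and healthy samples can score alike, however often you repeat them. Bacteria without their transferrin receptor, for instance, still grow on that iron source if the plate has too little chelator, probably by collecting released iron through another transporter.

Your bypass may be residual membrane sheltering the core. It could push all three scores towards one, making every stored sample look stable and hiding differences. Six replicates would only measure that bias more precisely.

At your particle concentration, melittin below about 2.5 µg/mL can support late synthesis with no added IP6, so good yield does not validate the dose. The size of this effect is unknown. Spend your first plate on reference particles at 1, 2.5, 5, 10 and 20 µg/mL, with and without IP6, including no-dNTP controls. Ten is a sensible first candidate. Fix the dose where dependence on IP6 is high and no longer rising, with supplemented yield still strong. Then estimate the variation at that dose and use it to set your replicate number.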